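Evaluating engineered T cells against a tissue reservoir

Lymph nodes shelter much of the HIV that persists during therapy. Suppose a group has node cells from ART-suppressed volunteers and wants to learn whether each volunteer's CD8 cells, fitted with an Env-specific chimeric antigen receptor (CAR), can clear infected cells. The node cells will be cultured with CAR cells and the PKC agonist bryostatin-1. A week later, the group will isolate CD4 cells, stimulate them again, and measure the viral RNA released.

The design must reveal what bryostatin does alone in each volunteer. PKC agonist pretreatment can lower the second response, possibly by depleting or desensitizing responsive cells. An untreated comparator credits that loss to the CAR. A matched control CAR removes this bias, but an effective product may still look inactive because the response it would have removed is already gone.

1. Divide each sample into replicate cultures receiving vehicle (V), bryostatin (A), bryostatin with irrelevant-target CAR cells (C), or bryostatin with Env-specific CAR cells (T). Match CAR cell numbers and maintain antiretrovirals throughout.
2. On day seven, purify CD4 cells. Re-stimulate equal viable numbers from all four arms for three days, then measure supernatant RNA.
3. Calculate A/V from replicate medians. Flag volunteers whose decline exceeds replicate variation, using a criterion chosen before anyone sees T.
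4. Confirm that C/A is close to one. A departure suggests that the added cells have effects unrelated to Env.
5. Express the specific reduction as 100 × (1 − T/C), again using medians, and apply a rank test to the replicates. Verify that C lies far enough above the quantification limit to show a further fall.
6. Present all volunteers together and by flag status. A null result in a flagged volunteer leaves killing ability undecided.

Recruit extra volunteers, since the mean log reduction shrinks by about half if half of them cannot show an effect. Evidence for this masking is sparse and comes from blood cells, so A/V is also your check on this tissue and agonist. A flag is not a proven predictor of non-response and never justifies exclusion. Finally, reduced RNA does not prove cell death, and proviruses that first activate during re-stimulation can conceal real killing.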